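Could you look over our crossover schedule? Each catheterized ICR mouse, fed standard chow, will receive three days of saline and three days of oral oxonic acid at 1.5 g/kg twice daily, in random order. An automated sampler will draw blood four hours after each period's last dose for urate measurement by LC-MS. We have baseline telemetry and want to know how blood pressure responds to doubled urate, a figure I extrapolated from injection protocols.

Extrapolating from injections is common, but it can predict a rise that gavage never delivers. Your two periods may end with nearly the same urate, and neither pairing nor a better detector can supply a missing exposure.

Before the crossover, program the sampler for roughly one, two, four and eight hours after the last dose in a small pilot. Include saline, oxonic acid, inosine at 1.5 g/kg per dose, and both compounds together. Expect the pair to reach only about 120 µM. Start with a top standard near 300 µM and make sure saline samples are quantifiable.

If that rise is sufficient, compare combination periods with inhibitor-only periods, and retain an inosine control for its own cardiovascular effects. Urate takes one to three days to drift back, so verify baseline before switching treatments.

You could instead pilot seven days of oral potassium oxonate alone at 250 mg/kg daily. It can raise urate in Kunming mice, but its kidney injury could carry into later periods. Findings vary among laboratories, so confirm either regimen in your animals.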